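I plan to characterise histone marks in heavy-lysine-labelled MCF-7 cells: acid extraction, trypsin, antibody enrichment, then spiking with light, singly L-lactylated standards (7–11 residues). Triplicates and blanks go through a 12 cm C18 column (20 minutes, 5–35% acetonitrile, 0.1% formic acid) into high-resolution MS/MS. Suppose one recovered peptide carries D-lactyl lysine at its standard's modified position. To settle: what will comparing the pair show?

D- and L-lactyl groups have identical masses and give essentially identical fragments, so only retention could distinguish them. The peptides are diastereomers, which C18 can separate in principle. However, one small stereocentre at the end of a flexible lysine side chain barely changes hydrophobicity, and a 12 cm column running at 1.5% acetonitrile per minute is unlikely to resolve it.

The pair will most likely coelute, with matching spectra apart from the heavy-lysine shift, so the D peptide would pass as L. That match supports sequence and site only. To assign configuration, I need both synthetic isomers and a separation that resolves them, or complete enzymatic digestion followed by chiral derivatisation.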